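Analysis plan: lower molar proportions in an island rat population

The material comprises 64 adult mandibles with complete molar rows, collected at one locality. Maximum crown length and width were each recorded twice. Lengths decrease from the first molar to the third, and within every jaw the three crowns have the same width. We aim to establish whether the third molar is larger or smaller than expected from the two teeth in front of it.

These data arise as molars form from front to back, with earlier teeth thought to inhibit later ones, giving the expectation M3 = 2M2 − M1. The direction of a departure can differ between length and area when width changes along the row, because each area ratio is a length ratio multiplied by a width ratio. In these jaws, width is constant within each row. It therefore cancels, and length × width yields the same ratios as length alone. We will proceed with a single analysis of length.

After averaging replicates and comparing the sexes, we will calculate D = (M3 − 2M2 + M1)/M1 for each rat and obtain a 95% interval for the mean by resampling individuals. We will also fit a reduced major axis regression of M3/M1 on M2/M1 and compare it with slope 2 and intercept −1.

An interval for D wholly above zero will be reported as a third molar larger than predicted, and one wholly below as smaller. An interval spanning zero will be reported as no clear departure.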